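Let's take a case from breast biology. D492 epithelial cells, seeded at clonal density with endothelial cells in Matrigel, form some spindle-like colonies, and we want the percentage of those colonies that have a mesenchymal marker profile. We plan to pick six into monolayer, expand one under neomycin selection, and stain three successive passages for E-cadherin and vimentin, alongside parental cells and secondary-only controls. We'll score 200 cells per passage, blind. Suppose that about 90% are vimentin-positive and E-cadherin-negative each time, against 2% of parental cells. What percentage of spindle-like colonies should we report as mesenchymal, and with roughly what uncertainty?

Consider what a cell in a spindle-like colony experiences. Within minutes of picking, it loses its soft matrix and endothelial neighbours. Over hours it must attach to stiff plastic, and over weeks it must survive selection and repeated passaging. A cell with a reversible phenotype may regain E-cadherin, while a stably mesenchymal cell may outgrow its siblings. Even a modest growth advantage compounds, so the stained descendants need not reflect the original colony. The parental control argues against plastic alone inducing the profile, but cannot exclude this enrichment.

More decisively, every scored cell descends from one colony. The other five contribute nothing, and three passages merely revisit the same lineage. Generalising would require spindle-like colonies to be nearly uniform, which is the very thing being tested. Even one randomly chosen positive colony gives an exact 95% interval of about 2.5% to 100%.

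No percentage of colonies should therefore be reported. The supported result is that one derived subline is about 90% vimentin-positive and E-cadherin-negative across three passages, against 2% of parental cells. Estimating colony frequency requires fixing and staining colonies in the gels, with a marker to exclude endothelium. Roughly 100 colonies across independent cultures would give about ±6 to 10 percentage points.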